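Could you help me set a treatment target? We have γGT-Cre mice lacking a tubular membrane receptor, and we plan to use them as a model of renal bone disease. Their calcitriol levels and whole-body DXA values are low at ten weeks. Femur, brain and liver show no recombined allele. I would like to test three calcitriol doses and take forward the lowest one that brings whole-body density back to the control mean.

A dose chosen that way could be too high or too low, because malformed vertebrae can shift projected density in either direction. Your negative femur does not clear the spine, where γGT-Cre can also recombine. How often this matters across genes is unknown, so check your line first.

Run excision PCR on separately collected spine from several mutants. Inspect tails for curling, and X-ray mutants and controls for fused or wedged vertebrae. If the spine shows excision, select the dose using femoral density and mineral and hormone measurements, watching for hypercalcemia.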